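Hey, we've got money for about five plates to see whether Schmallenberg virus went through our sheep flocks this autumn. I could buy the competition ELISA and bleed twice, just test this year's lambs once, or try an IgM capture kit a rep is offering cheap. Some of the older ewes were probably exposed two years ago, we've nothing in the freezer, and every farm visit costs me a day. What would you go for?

I'd test this year's lambs once, using the competition ELISA. They weren't alive two years ago, so once colostral antibody has gone, a positive means infection this season. That answers your question with one visit per farm.

Choose homebred lambs at least six months old, and preferably seven or eight, as maternal antibody usually fades by about four to six months. Bleed them three to four weeks after midge activity drops off, so late infections have time to seroconvert, but check sale dates first. Retained ewe lambs are ideal.

Five plates gives you about 450 single wells after controls. Fifteen lambs per flock gives roughly a 95% chance of finding a positive if 20% were infected, and 30 does the same for 10%. I'd take 20 across the grazing groups, which covers about 20 flocks and leaves wells for repeating doubtfuls. Several clear positives in a flock is convincing, while a lone weak one needs a retest and a check of the lamb's age. Lambs can't separate summer from autumn infection, though.

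Bleeding twice is better only if transmission is still going on and you need to date it. Otherwise you double your travel to find that animals had already seroconverted by the first visit. I'd pass on the IgM kit, because IgM is short-lived and a negative wouldn't rule out infection a couple of months ago. Where the lambs have already gone, use homebred shearlings born after the last outbreak, accepting that positives could date from last year.

Freeze the spare serum so you have a baseline next time, and collect tupping dates while you're there. Ewes infected in roughly the second month of pregnancy are the ones at risk of malformed lambs, so you can warn positive flocks before lambing.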